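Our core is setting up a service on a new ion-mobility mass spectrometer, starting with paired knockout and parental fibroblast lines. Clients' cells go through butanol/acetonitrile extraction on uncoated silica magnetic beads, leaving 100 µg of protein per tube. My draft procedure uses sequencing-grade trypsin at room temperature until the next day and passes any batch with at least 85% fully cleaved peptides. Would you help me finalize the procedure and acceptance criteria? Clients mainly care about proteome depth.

I would revise both the digest and the pass mark. No analyzer can detect protein left in the tube, and your threshold grades only recovered peptides. An overnight bead digest could pass comfortably while missing up to about a quarter of the proteins that a rapid one would find.

1. Specify a heat-stable rapid trypsin at 1:10 enzyme:protein, in 100 µL of rapid digestion buffer supplemented with 5 mM TCEP and 20 mM chloroacetamide.
2. Set the mixer to 60 °C and 1,000 rpm for 40 minutes. Afterward, separate the liquid from the beads, add 50 µL of 2.5% trifluoroacetic acid, and desalt.
3. Validate this against your draft using about four parental-cell replicates apiece, holding protein input and acquisition settings constant. The benefit has not been widely replicated, and its size may differ on your instrument. Any 37 °C overnight option or coated bead needs its own comparison.
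4. Base acceptance limits on protein and peptide numbers, sequence coverage and coefficients of variation. Record cleavage only as supporting information.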